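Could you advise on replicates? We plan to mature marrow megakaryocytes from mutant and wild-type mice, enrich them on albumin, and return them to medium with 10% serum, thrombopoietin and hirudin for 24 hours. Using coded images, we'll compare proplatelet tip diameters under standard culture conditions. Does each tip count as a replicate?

Scorer bias would be the usual concern, but coding the images covers it.

You do carry growth conditions into a final stage that favours a cell cycle pause, which can reduce how many cells complete it. If yield were your goal, removing serum after enrichment might help, even without hirudin, probably through G1 arrest. Labs report mixed results, so that would need checking in split cultures.

But you are measuring tip size, and starvation itself makes tips smaller and more numerous. Serum-containing medium is the right condition for your question, so keep it, with 100 U/mL hirudin. Count each mouse's preparation as one replicate, start with at least three per genotype, and average the diameters within each cell and then within each mouse.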